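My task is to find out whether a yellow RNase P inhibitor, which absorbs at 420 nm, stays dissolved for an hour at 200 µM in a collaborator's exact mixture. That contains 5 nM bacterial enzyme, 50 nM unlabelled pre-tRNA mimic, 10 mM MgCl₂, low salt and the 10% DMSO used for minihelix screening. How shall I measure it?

Overlap with RNA absorbance is the obvious worry, but RNA is transparent at 420 nm. More striking is the bulk solvent carried between assays, because a bystander that abundant can hinder a reaction. RNase P can cope with 30% DMSO on a minihelix in high magnesium and salt, but only about 2% here. Cleavage will probably be slow, and for measuring rates I would consider PEG 200.

Yet my answer does not depend on cleavage. Whether cut or intact, nanomolar RNA cannot bind an appreciable share of 200 µM compound. I will make the mixture as specified, wait an hour, spin down any precipitate, and compare the supernatant's absorbance with fully dissolved standards, diluting both into the same solvent.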